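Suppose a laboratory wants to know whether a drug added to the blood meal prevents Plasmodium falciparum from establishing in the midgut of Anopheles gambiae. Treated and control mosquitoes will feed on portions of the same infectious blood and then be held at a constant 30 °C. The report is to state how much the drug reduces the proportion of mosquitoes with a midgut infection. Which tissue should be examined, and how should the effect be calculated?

An endpoint should match the claim it will support. Oocyst counts can mislead when they stand in for infectiousness above 28 °C. In one laboratory pairing of these species, and possibly others, only about a seventh of oocyst-positive survivors develop salivary gland sporozoites when kept at 30 °C from the meal onward, although nearly all do at moderate temperatures. A claim about infectious mosquitoes would therefore call for gland dissections.

Here the claim concerns midgut infection, which oocysts measure directly. Whatever later becomes of them cannot change whether the infection was established. The ordinary assay is the right one.

Begin by dividing the infectious blood into two portions. Add the drug to one and the same volume of its solvent to the other. Feed mosquitoes of the same age and rearing batch, and remove any that do not engorge.

Hold both groups in the same incubator, rotating cage positions and recording deaths. Heat lowers oocyst prevalence, so size the groups from the control prevalence expected at 30 °C. Too few infected controls would make even a good drug hard to detect.

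Dissect midguts when oocysts are expected to peak, before they burst. Stain them and count with the treatment labels hidden. Score a mosquito as infected if it has one or more oocysts, and keep the counts as a secondary measure.

Calculate prevalence in each group as the number infected divided by the number dissected. The percentage reduction is 100 × (1 − treated prevalence ÷ control prevalence). Repeat with independent feeds, and obtain a confidence interval from a binomial model that allows for differences between feeds.

The laboratory should dissect midguts alone and report the result as the drug's reduction of midgut infection at 30 °C.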